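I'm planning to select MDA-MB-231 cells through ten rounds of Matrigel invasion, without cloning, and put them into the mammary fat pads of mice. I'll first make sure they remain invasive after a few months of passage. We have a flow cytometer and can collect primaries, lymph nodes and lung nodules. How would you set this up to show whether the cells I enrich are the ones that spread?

Invasion-selected MDA-MB-231 can stay invasive for months and become mostly near-tetraploid, yet almost all its tumors grow from the remaining cells that genetically resemble the parent. Metastases nearly always match their primary in DNA content. Finding nodules therefore won't show that your enriched cells spread.

Check first that DNA content separates the populations in your pool, and record their shares in the actual batch you inject. Then process each primary and metastasis individually.

1. Mince and dissociate the tissue in 0.1 M citric acid with 0.5% Tween-20.
2. Filter at 50 µm and add six volumes of 5 µM DAPI in 0.4 M Na2HPO4.
3. On the cytometer, divide each G1 position by that of diploid human lymphocytes. Ignore shifts within the coefficient of variation, about 2–4%.
4. Exclude doublets and mouse stroma before calculating shares. Mouse nuclei fall below the lymphocyte peak, but tumor nuclei can too.
5. Since matching peaks don't prove purity, sort the distinct peaks, find a copy-number difference, and check it in the lesions.

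Compare every lesion with the inoculum, and claim spread by your enriched cells only where you find them.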